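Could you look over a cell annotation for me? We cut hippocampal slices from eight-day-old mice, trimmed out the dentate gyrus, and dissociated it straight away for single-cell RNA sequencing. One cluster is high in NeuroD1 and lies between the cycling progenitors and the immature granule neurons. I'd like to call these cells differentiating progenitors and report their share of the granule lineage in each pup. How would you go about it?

Your label is reasonable, and I would use the standard workflow. The time to distrust NeuroD1 is when slices have been maintained in culture, where its bulk mRNA can sit near the starting value for a fortnight although granule cell production has dropped about 90%. You dissociated your tissue straight away, so you are identifying cells that developed in the animal. NeuroD1 remains a good marker for that purpose.

1. Remove low-quality cells and likely doublets, and check that the cluster appears in every pup.

2. Confirm its identity with neighboring markers, as you would for any cluster. Look for overlap with Tbr2 at the earlier end, increasing DCX and Prox1 toward the later end, and little Hes5.

3. If that pattern holds, label the cluster as differentiating progenitors, with NeuroD1 as a defining marker.

4. For each pup, divide the number of cells in the cluster by all recovered granule lineage cells and multiply by 100.

5. Summarize across pups, describing the values as shares of recovered cells, since cell types survive dissociation unequally.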